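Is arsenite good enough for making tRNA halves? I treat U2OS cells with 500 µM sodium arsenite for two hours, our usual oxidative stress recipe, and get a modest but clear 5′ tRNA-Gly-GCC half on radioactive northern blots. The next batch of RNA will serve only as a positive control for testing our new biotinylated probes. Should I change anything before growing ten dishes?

Keep your arsenite recipe. It misleads when you attribute cleavage to oxidation, because the antioxidant N-acetylcysteine does not block it. That question calls for 100 µM menadione for two hours, whose effect the antioxidant abolishes. Menadione both frees RNases from their inhibitor RNH1 and inhibits the RTCB ligase, whereas arsenite does only the former and peroxide only the latter. You are testing probes, so the cause of your halves is irrelevant. Labs report mixed results with these treatments, so check the batch with your established probe and carry on.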